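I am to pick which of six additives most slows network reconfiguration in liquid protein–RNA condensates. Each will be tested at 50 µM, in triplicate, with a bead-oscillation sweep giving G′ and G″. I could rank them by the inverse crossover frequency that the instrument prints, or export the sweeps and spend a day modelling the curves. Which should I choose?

The printed number takes a single relaxation for granted. When a model allows fewer processes than exist, its remaining parameters soak up the difference. Pollutant uptake by plastics does this: ignore the opening burst, and the fitted rate rises, sometimes reversing a comparison between materials.

My burst would be fast conformational motion. An additive that strengthened it could shorten the crossover time while actually slowing the network, and I might discard my best candidate.

I'll spend the day. Once the fast mode has over roughly a quarter of the slow mode's viscosity, the crossing mostly reflects the fast one. I'll fit G′ and G″ jointly to two Maxwell modes, keeping one where it suffices, and rank by the slower time, leaving differences within bootstrap uncertainty unresolved.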